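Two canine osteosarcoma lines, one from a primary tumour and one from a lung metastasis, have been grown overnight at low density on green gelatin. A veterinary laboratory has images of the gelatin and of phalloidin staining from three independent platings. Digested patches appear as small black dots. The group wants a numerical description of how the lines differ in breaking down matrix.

Count dots inside and outside the cell outlines separately, for reasons that follow from how dots form.

Protease at a cell's underside makes U dots. Protease released into the medium, sometimes on vesicles, can make D dots elsewhere. Counting within outlines sees only U. Counting everything gives U + D, whose fold change is a weighted average of the two separate fold changes. It therefore understates the larger change, which may well be in D.

Each count needs its own denominator. U arises from active cells, so local activity is U ÷ degrading cells, reported alongside the percentage of cells that degrade. D can only appear on uncovered gelatin, so distant activity is D ÷ (field area − cell area). That ratio ignores how many cells are secreting, so density and incubation time must match.

Finally, D also includes flaws in the coating and holes that cells have walked away from. Estimate the flaws on a coverslip incubated without cells. Assess movement by filming both lines on this same gelatin. If the line with higher distant activity is no faster, travel is an unlikely explanation, although proving secretion requires examining the medium.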